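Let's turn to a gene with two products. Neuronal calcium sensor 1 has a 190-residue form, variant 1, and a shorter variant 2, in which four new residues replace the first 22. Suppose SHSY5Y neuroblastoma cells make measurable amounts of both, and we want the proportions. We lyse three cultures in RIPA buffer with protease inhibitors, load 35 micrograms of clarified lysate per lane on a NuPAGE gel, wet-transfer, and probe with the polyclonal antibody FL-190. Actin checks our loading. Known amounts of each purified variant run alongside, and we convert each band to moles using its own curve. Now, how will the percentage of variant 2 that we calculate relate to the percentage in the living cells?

If your percentage came out wrong despite good actin and good standard curves, I would look first at extraction, because the purified proteins never pass through it. One variant could be left in the discarded pellet without either control noticing. To turn a true 20% into 10%, though, you would have to recover variant 2 less than half as well as variant 1. These are small proteins sharing 168 residues, and variant 2 lacks the N-terminal myristoylation site that helps hold variant 1 on membranes. It should be at least as easy to release, and RIPA also solubilizes membrane-bound variant 1 well. Selective loss would require something like substantial aggregation, which nothing here suggests.

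The other place I would look is band identity, since clipped variant 1 could run near variant 2. With cold lysis and protease inhibitors, substantial cleavage to just that size is unlikely. The intact forms differ by about 2 kDa, which a suitable NuPAGE gel resolves, and your standards will show the separation directly.

The polyclonal may well recognize the shorter protein less strongly, and the two may transfer differently, but giving each its own curve corrects for both effects.

I would therefore expect your calculated percentage to approximate the percentage in the living cells, within ordinary blotting error and without a large bias in either direction. Keep both bands within their curves' working ranges, and divide the moles of variant 2 by the summed moles of both.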